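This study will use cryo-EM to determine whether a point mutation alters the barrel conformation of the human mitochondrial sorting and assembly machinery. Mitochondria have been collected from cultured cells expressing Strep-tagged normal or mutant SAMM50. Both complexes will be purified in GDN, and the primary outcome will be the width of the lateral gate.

Oligomeric state will be assessed before gate width, because artificial pairing in detergent could mimic a mutation effect, and discarding pairs wastes particles. Each variant will be prepared with and without 200 mM arginine throughout solubilization, affinity washing and elution. Size exclusion buffers will contain none. Since benefit for the human complex is unproven, blue-native PAGE of concentrated samples will decide which condition favors single copies, with SDS-PAGE confirming composition. Should pairing persist, additives that improve thermal stability and delay aggregation will undergo the same purification test. Gates will be measured only in unpaired complexes.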